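Why would a nearly full-length draft genome lack so many tRNA genes? From my reading, they sit in repeats longer than the short, unpaired reads, and whole arrays disappear at assembly. More coverage doesn't restore them. What I take from this is that ample data can coexist with a systematic hole.

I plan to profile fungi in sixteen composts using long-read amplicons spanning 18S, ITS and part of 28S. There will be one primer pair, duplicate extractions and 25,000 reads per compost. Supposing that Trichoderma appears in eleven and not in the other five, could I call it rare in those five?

I would be reading absence from the output of a single pipeline. If a pipeline disfavours certain sequences, running more through it reproduces the gap. Trichoderma would be my tRNA array, and I might dismiss composts that are rich in it. I can't borrow the fix of longer reads, though, since I have no reason to blame repeats.

The bacterial counterpart, long-read 16S-ITS-23S profiling, can give no reads for a genus at 10% or more while detecting it in other samples. Depth and outside positives thus provide no ceiling. The cause is unknown and reports are mixed, so for fungi this is only my suspicion. I'll check the five DNAs by Trichoderma and total fungal qPCR, using different primers, known positives and extraction blanks. Any limit I quote will be that assay's validated one. Meanwhile, I'll write "not detected; abundance unknown".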